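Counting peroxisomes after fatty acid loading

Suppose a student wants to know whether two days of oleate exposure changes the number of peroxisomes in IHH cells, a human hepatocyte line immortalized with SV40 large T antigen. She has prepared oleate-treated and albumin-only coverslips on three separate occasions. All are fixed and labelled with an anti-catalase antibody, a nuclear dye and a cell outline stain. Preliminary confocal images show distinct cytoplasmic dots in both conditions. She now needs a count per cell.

The standard approach is to label a matrix protein and count the dots. Its weakness is that it reveals only peroxisomes that have imported that protein. This matters in IHH cells when the marker is thiolase or PTS2-GFP, because the line lacks their receptor, PEX7, and leaves them in the cytosol.

Here the marker is catalase. It enters by the PTS1 route, which works in IHH cells, so the student can count her existing coverslips in the ordinary way.

1. Code the slides to hide the treatment. Select fields in the nuclear channel so that the appearance of the dots does not influence sampling.
2. Collect z-stacks through the full depth of the cells. Hold laser power, gain and pixel size constant, and avoid saturation.
3. Outline each cell, excluding those that are dividing or cut by the image border.
4. Subtract background and apply one thresholding rule to both conditions. Separate touching objects, and discard specks smaller than the microscope could produce from a real source.
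5. Overlay the detected objects on several raw images from each condition. Check especially around lipid droplets, where crowding can merge neighbouring dots.
6. Count objects in three dimensions so that a peroxisome spanning two slices is recorded once. Also divide each count by cell area or volume, since larger cells may simply hold more organelles.
7. Average the cells within each condition for each preparation. Compare oleate with albumin alone as paired values, treating the preparation as the replicate, and report the difference with a confidence interval.

Consistent segmentation deserves the most care, because a shifting threshold can create or hide a difference. The result can then be reported as the change in catalase-positive peroxisomes per IHH cell after oleate exposure.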